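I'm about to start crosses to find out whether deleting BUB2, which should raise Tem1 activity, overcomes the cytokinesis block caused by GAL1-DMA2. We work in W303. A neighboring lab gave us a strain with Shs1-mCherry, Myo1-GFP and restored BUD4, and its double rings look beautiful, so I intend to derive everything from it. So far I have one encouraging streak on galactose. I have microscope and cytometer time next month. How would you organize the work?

Change the crosses so that you also keep W303's native, truncated bud4. Using only the gift strain could understate suppression. In DMA2-overexpressing cells, hyperactive Tem1 restores septin clearance and proliferation regardless of the allele, but cytometry shows restored division only when Bud4 is truncated. The reason is unknown, and you will have to test whether losing Bub2 behaves similarly.

1. Make wild type, GAL1-DMA2, bub2Δ and GAL1-DMA2 bub2Δ, each with restored and native BUD4. This matters more than anything below. Don't take a shortcut with bud4Δ, since the deletion itself lets most DMA2-overexpressing cells clear their septins.

2. Carry both fluorescent markers into all eight strains, so that tags cannot explain a difference.

3. Spot all eight on glucose and galactose. Examine uninduced cultures too, because full-length Bud4 can harm some strains with altered Dma2 before induction.

4. Arrest all eight in G1 in raffinose, add galactose, and release 30 minutes later. Sample DNA content into the second cycle. A returning 1C peak means division, while growing 4C means that unseparated cells have replicated again.

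5. Film the four restored strains at roughly two-minute intervals, along with at least the truncated GAL1-DMA2 and GAL1-DMA2 bub2Δ strains. Splitting normally leads constriction by only four to five minutes.

6. Call each collar split, cleared or persistent, and record myosin constriction independently. Rescued cells often shed septins without making those beautiful double rings. Look for rebudding, which tells you that a cell failed cytokinesis and is not simply arrested in mitosis.

7. Confirm the GAL1-DMA2 defect in each background, assemble that background's readouts, and only then compare the two. Never pair a movie from one with a histogram from the other.

Report clearance, constriction, division and growth for each allele. If rings constrict but 1C stays absent, suspect septation or separation. Your streak shows growth over days, so it cannot settle that question.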